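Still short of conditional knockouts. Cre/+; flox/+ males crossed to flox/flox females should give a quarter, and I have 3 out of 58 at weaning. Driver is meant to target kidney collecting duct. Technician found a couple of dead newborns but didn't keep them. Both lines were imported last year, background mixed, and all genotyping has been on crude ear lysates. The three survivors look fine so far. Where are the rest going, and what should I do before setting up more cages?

Most likely the knockouts are dying around birth or before weaning. You'd expect 14 or 15, so three isn't chance. Drivers such as Hoxb7-Cre act in the ureteric bud, where deletion can cause absent or tiny kidneys and death within a day or two. Later drivers such as Aqp2-Cre point more toward water or salt wasting over the first two weeks. Deletion outside the kidney could also kill them, and some drivers based on genes that look specific in adults fire briefly in the early embryo, deleting throughout the body. Your survivors may have incomplete deletion or protective background modifiers.

Next come genotyping errors, since crude lysates can drop bands, and germline deletion in the sires, which makes flox/deleted pups look flox/flox in many assays. Retype the parents, survivors and stored samples using purified DNA, an internal control for the Cre reaction, and primers that detect the deleted allele. A strong deleted band in ears from Cre carriers only suggests embryonic activity, whereas one in Cre-negative pups points to the germline.

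Then tally all four genotypes. Three roughly equal classes with only knockouts missing suggests death. An excess of Cre-negative flox/flox alone suggests missed Cre calls. If Cre-negative flox/+ pups are also rare, Cre is probably linked to your gene and the survivors are recombinants. In that case, breed from them, since Cre and flox will now travel together.

If the tally points to death, use your existing breeders for timed matings and collect three or four litters at E18.5. Genotype everything, inspect the kidneys, ureters and bladder, and fix tissue for histology. If knockouts are already missing, look around E12.5 and check for Cre activity elsewhere with a reporter, because kidney failure alone doesn't kill before birth. If they're present, check and weigh newborns daily with agreed humane endpoints. Ask the technician now to save every carcass, freezing the tail and fixing the body.

Check urine osmolality in the survivors, and eventually confirm deletion in their collecting ducts. If lethality holds up, more cages will mostly give you unrepresentative escapers, so switch to an inducible driver for adult work. Pax8-rtTA with TetO-Cre is an option if deletion throughout the tubules is acceptable.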